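**Borrowed permeabilities can halve your millivolts**

Calibrating a voltage dye with K⁺ steps means assigning each step a voltage. The Goldman-Hodgkin-Katz (GHK) equation looks more rigorous than Nernst, but with borrowed permeabilities it can be much less accurate. With FLIPR membrane potential dye in some HEK cultures, it underestimates voltage changes by a third to a half. In those cultures, a Nernst fit above 10 mM K⁺ comes within about 10% of voltage clamp.

**Why the assigned span matters**

The fit gives the dye's sensitivity as an apparent charge, z, which is about −0.7 under voltage clamp. Assigning too small a voltage span inflates |z| and shrinks every converted response. Too large a span does the reverse.

The likely reason Nernst succeeds is that K⁺ dominates these cells' potential above 10 mM, while the borrowed permeabilities overweight other ions. Offsetting measurement errors could also contribute to the close match.

**Fit Nernst above 10 mM K⁺**

A workable protocol steps from a reference concentration, Kr, of 4–5 mM up to about 120 mM K⁺, replacing Na⁺ and keeping dye and quencher constant. Read background-subtracted fluorescence at baseline (F0) and each plateau (F), after about 30 seconds.

For K⁺-dominated cells, calibrate as follows:

1. Regress ln(F/F0) on ln(K/Kr), using three or four steps above 10 mM. The slope is |z|. Allow an intercept, because cells depart from Nernst near resting K⁺.
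2. Convert responses with ΔV = (25.4 mV/|z|) × ln(F/F0) at 22°C.

**Compare |z| with 0.7**

Provisionally accept a straight line with a slope near 0.6–0.7. A |z| of 1 or more, as GHK can give, suggests underestimated changes. One well below 0.6 may mean your cells depolarise less than Nernst predicts and changes are overestimated twofold or more. For either result, or a curved line, verify the calibration electrically before using it.

If an existing GHK calibration has an inflated |z|, refit it. Meanwhile, multiplying its voltage changes by its own |z|/0.7 gives a rough estimate, assuming 0.7 holds on your setup.

**K⁺ dominance cannot be assumed**

Even HEK cultures differ. Some lines, including HEK293T and CHO, can depolarise by about half the Nernst prediction or less, so borrowed permeabilities do not always understate the span. Dorsal root ganglion, hippocampal and retinal ganglion cultures give slopes near 0.6–0.7, although the electrical confirmation covers only HEK cells. Accuracy may differ beyond single-cell imaging with the blue formulation at room temperature, so recheck on plate readers, with other dyes and at other temperatures.

Fit each preparation separately. Use Nernst when the line is straight with a slope near 0.6–0.7, and otherwise get an electrical measurement before reporting millivolts.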